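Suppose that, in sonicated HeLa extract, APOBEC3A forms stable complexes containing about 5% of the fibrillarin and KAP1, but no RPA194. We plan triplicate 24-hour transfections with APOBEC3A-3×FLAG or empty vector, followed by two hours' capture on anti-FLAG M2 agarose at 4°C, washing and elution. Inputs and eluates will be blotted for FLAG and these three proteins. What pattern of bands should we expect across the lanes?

The straightforward expectation is that the resin captures tagged APOBEC3A and brings fibrillarin and KAP1 with it, leaving RPA194 behind. Only about 5% of each partner is in the complexes, so their recovery will be modest. If the input lane represents 1% of the extract and the whole eluate is loaded, each partner band could be up to roughly five times as strong as its input, and weaker with losses during capture and washing.

Abundant nucleolar proteins can stick to agarose, which might seem to threaten this reading. However, the empty-vector extract meets the same resin, antibody and washes, so such binding would appear in both eluates. It would have to rival the specific recovery to obscure the result, and several percent of a protein is well above the traces usually left on washed beads. RPA194 provides a further check against wholesale capture of nucleolar material.

The expected pattern therefore holds across the three replicates. Both inputs should show similar bands for fibrillarin at roughly 35 kDa, KAP1 at roughly 100 kDa and RPA194 at roughly 190 kDa, with the FLAG band at roughly 26 kDa only in the APOBEC3A input. The APOBEC3A eluate should show strong FLAG, clear fibrillarin and KAP1, and no RPA194. The empty-vector eluate should be blank for all four, apart from possible faint background.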